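A microbiologist who adds octyne to sediment naturally assumes that the ammonia-oxidizing bacteria have stopped, and that any further nitrate comes from archaea. Yet the bacteria can stay substantially active, possibly because sediment soaks up the inhibitor. Their output is then assigned to the wrong organisms.

Notice how general that is. Block something incompletely, and whatever continues will seem not to need it.

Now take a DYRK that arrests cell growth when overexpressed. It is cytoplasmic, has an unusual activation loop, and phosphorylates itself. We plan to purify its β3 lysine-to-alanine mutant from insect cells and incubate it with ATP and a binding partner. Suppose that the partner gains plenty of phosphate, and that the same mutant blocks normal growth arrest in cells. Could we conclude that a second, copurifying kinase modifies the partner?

Again the argument needs a total block, and a partial one would send the credit elsewhere. The mutation is our octyne, the DYRK our bacteria, and the second kinase our archaea. We might go hunting for an enzyme that isn't there.

You may object that the mutant is dominant negative. But in a divergent DYRK, this very substitution can suppress a response almost as well as deletion while sparing about half the catalytic activity. Mutants with far less activity may suppress nothing. We don't know how widespread this is, but it forbids the conclusion.

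And unlike an inhibitor, a mutation has no dose to raise, so we need different mutations. Change the activation-loop tyrosine to phenylalanine, and separately replace the unusual loop residues and the catalytic aspartate. Measure all the mutants against wild type and a mock purification, at equal amounts under linear conditions. Then retest the partner with a well-behaved one that sits near background.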